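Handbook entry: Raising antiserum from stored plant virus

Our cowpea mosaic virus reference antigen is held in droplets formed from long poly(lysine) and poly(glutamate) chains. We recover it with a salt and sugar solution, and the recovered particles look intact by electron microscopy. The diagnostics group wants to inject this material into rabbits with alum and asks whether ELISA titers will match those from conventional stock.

Plan for lower IgG titers. The polypeptides travel with the recovered particles and may hide epitopes or occupy alum, however intact the capsids look. This forecast rests on narrow evidence, so check it for this virus.

1. Examine the material at injection concentration for droplets, and assay antigen in both phases. Release can leave coacervate undissolved, with or without virus inside.
2. Compare antibody binding to recovered and conventional particles in solution at equal capsid concentration. Weaker binding suggests masking.
3. Pellet the alum and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen). Include an alum-free blank, because droplets also sediment. Reduced adsorption with polypeptides suggests competition.
4. Pilot unheated antigen in buffer, in release solution, in release solution with polypeptides, and after recovery from droplets. Match antigen and alum doses, and add a polypeptide-only control. Successive comparisons separate vehicle, polymer and encapsulation effects.
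5. Accept the stored stock only if the lower confidence bound of the geometric mean titer ratio, recovered over conventional, exceeds a preset margin. A nonsignificant difference can conceal a substantial loss.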